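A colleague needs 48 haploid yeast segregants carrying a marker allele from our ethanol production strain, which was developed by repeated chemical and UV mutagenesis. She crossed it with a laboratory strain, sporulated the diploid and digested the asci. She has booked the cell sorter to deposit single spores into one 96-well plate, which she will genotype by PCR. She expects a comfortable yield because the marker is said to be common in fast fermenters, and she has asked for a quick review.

One plate is too few. It assumes that every well grows and that half the cultures carry the marker, and even then she would fall short almost half the time.

The larger risk lies in the production parent. Repeated mutagenesis can leave translocations and harmful mutations, so some spores die and alleles linked to the damage become scarce. The sorter deposits spores impartially, but only survivors get genotyped. The marker's reputation among fast fermenters is no help, since an allele can be enriched in that group while remaining a minority overall.

I recommend this sequence.

1. Look up the parent's karyotype, and regard 1:1 as unverified. This cross may be unaffected, but only counting will show that.

2. Make the first sort a pilot. Genotype 50–100 viable cultures with no selection for fermentation, and call the marker fraction p. Record the share of wells that establish. If there is no time for a pilot, budget for a pessimistic fraction and store spare spores.

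3. Expect to genotype 48/p cultures. For about 95% assurance, find the smallest n for which np − 1.645√(np(1−p)) ≥ 47.5. Should p be 0.30, that means 160 on average and 194 for assurance.

4. Repeat the calculation at the pilot's lower confidence limit. A limit of 0.22 would call for 267 cultures.

5. Divide by the establishment rate. If 80% of wells establish, 267 cultures require 334 wells, so she should book four plates.

6. Incubate long enough for slow growers to appear, and take every culture on each plate used. Taking only the earliest would add a growth bias.

7. Genotype alongside both parents as controls, confirm mating types against a and alpha testers, and compare the final marker fraction and its binomial interval with the planning value before sizing another sort.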